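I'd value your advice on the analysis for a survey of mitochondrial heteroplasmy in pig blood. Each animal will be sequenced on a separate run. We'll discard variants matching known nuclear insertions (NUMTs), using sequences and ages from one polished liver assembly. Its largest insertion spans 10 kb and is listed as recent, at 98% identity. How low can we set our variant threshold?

Index hopping between animals is the usual fear with rare variants, but separate runs remove it.

Your threshold depends more on the filter, whose entries were assembled amid a large excess of nearly matching DNA. A consensus built that way can lose exactly the bases that distinguish the scarce version. If liver mitochondrial reads did this to your big NUMT, its real alleles will be missing from the list. Nuclear reads from blood could then pass as heteroplasmy, repeatably and in many animals.

Pig assemblies occasionally present an old NUMT of about 90% identity as 98%, correctly positioned but seemingly fivefold younger. Overwriting is the likely, though unproven, explanation.

Before fixing a cutoff or accepting "recent", extract that locus by its flanks from several independent assemblies and compare their identities against a common mitogenome. A drop of several points elsewhere calls for rebuilding it from flank-anchored long reads. Make the filter from the corroborated sequence, and set your threshold above the background that remains.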